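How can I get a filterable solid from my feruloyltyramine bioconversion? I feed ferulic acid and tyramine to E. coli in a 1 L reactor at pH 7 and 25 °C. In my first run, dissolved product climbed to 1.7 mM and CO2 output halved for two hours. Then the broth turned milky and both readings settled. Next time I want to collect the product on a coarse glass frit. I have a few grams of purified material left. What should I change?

Most people would add that purified material at feed start as seed, hoping for larger crystals and healthier cells. Leave it out. Seeding removes the concentration spike, but it can give a broth that clogs the frit, and crude precipitate does the same. Respiration may recover more readily, yet it still drops, and you should expect no extra titer.

Let the product supersaturate and nucleate by itself. Feed ferulic acid at about 5 mM/h with 10% excess tyramine, assuming an OD600 of 50–75. Dissolved product should overshoot and then fall to about 0.2 mM, while respiration recovers unaided within roughly five hours. A lasting drop with accumulating substrate means you should slow the feed or, late in the run, harvest.

Vacuum-filter the fresh broth through 16–40 µm sintered glass, because more than two days in the fridge impairs filtration. Wash with 30–50 mL of 2% HCl and dry.

The evidence against seeding is thin and qualitative. If unseeded runs fail, try it beside an unseeded control and compare filtration time and recovery.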